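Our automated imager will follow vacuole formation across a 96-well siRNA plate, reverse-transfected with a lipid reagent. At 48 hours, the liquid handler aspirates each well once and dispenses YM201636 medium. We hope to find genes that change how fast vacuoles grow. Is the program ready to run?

Insert at least three gentle cycles of warm, drug-free complete medium before the dispense, in every well including controls, without drying the cells. One aspiration leaves transfection reagent that can precipitate YM201636, so underdosed wells could become false hits. Dispense freshly diluted drug from a clean reservoir.

The evidence is a bench observation, so pilot the program. Look for new particles against transfected vehicle wells, and compare dosed mock and untransfected wells. Vacuoles can form despite partial drug loss. If particles appear or mock wells lag, add cycles before raising the concentration.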